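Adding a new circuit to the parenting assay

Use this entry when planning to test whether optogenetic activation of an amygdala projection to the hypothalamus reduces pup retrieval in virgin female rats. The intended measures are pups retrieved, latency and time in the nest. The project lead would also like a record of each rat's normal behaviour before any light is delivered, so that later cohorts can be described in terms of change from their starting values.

1. Treat the requested starting measurement as something to validate. In virgin mice, one laser-off pup test prevents later activation of perifornical urocortin-3 cell bodies from slowing retrieval. Rats and this projection may differ, but a baseline could conceal a real effect, and stimulating first is the best bet until checked.

2. Keep every rat pup-naive during room and tether habituation. Omit pup familiarisation and retriever screening, since either may function as a baseline.

3. Randomise both opsin and fluorophore females to one unstimulated pup session or an equally long pup-free session. These four groups separate the influence of meeting pups from that of handling.

4. Give everyone ON, OFF, ON sessions, with constant gaps of at least 24 hours and identical light delivery. The pup-free groups thereby receive stimulation at their first encounter. About fifteen per group is a starting point borrowed from mice.

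5. Put one or two pups, aged one to four days, opposite the home-cage nest. The mouse settings are 20 ms blue pulses at 20 Hz for 2 seconds on snout contact, at 5 mW from the fibre tip, ending five minutes after first contact. Confirm that the light settings and test length suit rats, and that controls retrieve often enough to reveal suppression. Remove pups at once if one is bitten.

6. Score all three measures, censoring latency when a rat does not retrieve. Test group by session, because averaging across sessions can hide a late deficit. Do not treat OFF as a starting value, since it follows stimulation.

7. Estimate the opsin-control difference in the second ON session under each pretreatment, and compare the two. Adopt the baseline only if a difference is present after the pup-free session and remains intact after the pup session. Otherwise, have later cohorts meet their first pups with the laser on.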